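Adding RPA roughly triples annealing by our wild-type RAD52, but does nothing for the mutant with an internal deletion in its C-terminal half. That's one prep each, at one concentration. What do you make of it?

My best bet is that the deletion removes the RPA-binding region, roughly residues 221 to 280 in human RAD52. Annealing resides in the N-terminal half, so basal activity would survive. But such deletions can also favour closed rings, which may lack the RPA stimulation of open ones. One prep at one concentration is only suggestive.

1. Compare rates without RPA. A weak mutant may be aggregated or contaminated with nucleic acid, while a fast one may already be at the assay's ceiling.
2. Titrate both proteins, say from 10 to 200 nM, with no RPA, half coverage and full coverage (one RPA per 30 nucleotides), since stimulation depends on these ratios.
3. Repeat with independent preps, checking A260/A280 and gel filtration.
4. Not every lab sees both ring forms, and gel filtration can miss them, so check each prep on Resource S (pH 7.0, 0.2 to 0.6 M NaCl). Open rings elute first, but confirm by EM.
5. Test RPA binding by pull-down, with nuclease to exclude DNA bridging.

Normal basal annealing with lost binding and no stimulation throughout would make a convincing case, provided you compare open rings with open.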